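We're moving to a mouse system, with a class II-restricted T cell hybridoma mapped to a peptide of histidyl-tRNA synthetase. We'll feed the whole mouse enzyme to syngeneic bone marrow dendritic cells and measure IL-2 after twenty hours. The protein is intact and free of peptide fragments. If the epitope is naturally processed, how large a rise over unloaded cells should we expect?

Stray peptides that bypass processing are the classic trap, but your preparation excludes them. Notice instead that your negative control assumes that whatever you don't provide is missing. If it comes by another route, the control is already partly treated. Tadpoles given no food can still fill their guts, possibly with microbes from the water, so they can't be assumed to be fasting.

Every cell needs this enzyme to make proteins, including your presenters. If they display its epitope, unloaded wells will contain IL-2, and the rise could be slight precisely because natural processing works. You might then call the epitope cryptic. Human dendritic cells probably do this with their own Ro60, but the evidence is thin, and I can't give you a number for your antigen.

To find out, add class II-blocking antibody or isotype, starting at 10 µg/mL, to both unloaded and loaded wells, and include hybridoma alone. Run syngeneic monocytes in parallel. Should unloaded dendritic cells elicit plenty of blockable IL-2, keep the hybridoma whatever its fold change, and look to the monocytes for dependence on added enzyme.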